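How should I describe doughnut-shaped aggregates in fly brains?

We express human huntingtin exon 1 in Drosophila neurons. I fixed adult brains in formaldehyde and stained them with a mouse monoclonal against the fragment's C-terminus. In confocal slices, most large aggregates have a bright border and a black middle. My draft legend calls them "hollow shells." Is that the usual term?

"Hollow" could misdescribe a center packed with protein. Huntingtin rings depend on the clone, so "impermeable" would be premature too.

Stain again, adding an antibody against the pure proline repeats from another host species. Skip retrieval, which could alter the comparison, and include nontransgenic brains. Plot both signals across each aggregate's middle. If the new antibody fills your doughnuts, antibodies can enter, and border and middle probably differ in epitope availability. Two rings leave the question open.

The evidence comes from cultured cells and mice, so try several clones in flies.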